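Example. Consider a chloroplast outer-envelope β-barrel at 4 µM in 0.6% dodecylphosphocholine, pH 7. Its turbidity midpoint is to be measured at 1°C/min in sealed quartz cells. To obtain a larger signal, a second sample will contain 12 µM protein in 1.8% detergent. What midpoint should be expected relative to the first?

Two quantities change here while their proportion stays put. Predicting no shift assumes that their effects cancel, and predicting from either alone ignores the other. The outcome depends on which response is steeper.

Tripling protein should favour aggregation, whereas tripling detergent may oppose it, perhaps by isolating partly unfolded molecules. Detergent dominates for one barrel in LDAO, so a higher midpoint is a reasonable guess, provided that this detergent doesn't denature the protein. Substituting the second reading for the first would then overstate the dilute sample's heat tolerance.

An unchanged ratio does not promise an unchanged midpoint, and the shift must be measured. After checking folding, scan 4 to 20 µM protein at 0.6% detergent, then a proportional series from 2 µM in 0.3% to 16 µM in 2.4%. Plot them separately, since they may run opposite ways, and read the answer from the second.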